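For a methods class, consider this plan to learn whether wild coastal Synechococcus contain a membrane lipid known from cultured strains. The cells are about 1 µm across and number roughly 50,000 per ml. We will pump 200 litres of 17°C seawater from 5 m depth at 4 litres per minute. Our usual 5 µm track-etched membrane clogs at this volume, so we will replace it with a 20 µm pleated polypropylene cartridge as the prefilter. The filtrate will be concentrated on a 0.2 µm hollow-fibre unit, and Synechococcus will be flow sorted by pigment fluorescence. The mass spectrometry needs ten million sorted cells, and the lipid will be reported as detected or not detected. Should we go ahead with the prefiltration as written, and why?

Let's start with whether we can afford losses. Our 200 litres is 200,000 ml, and at 50,000 cells per ml that holds ten billion cells. We need ten million, or one in a thousand. A pleated cartridge may trap some small cells as it loads, and we'll lose those attached to large particles, but it is hard to see that using up such a margin.

Suppose we detect the lipid. Could it have come from something the coarser filter let through? More algae and grazers will certainly pass, and that would matter if we extracted the whole concentrate. But the sorter determines what we analyse, and even a 5 µm membrane passes many other organisms. Cryptophytes share phycoerythrin with Synechococcus, but their much greater scatter and chlorophyll signal separate them in ordinary gating, as they would a grazer carrying ingested cells.

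Could the cartridge itself supply a misleading peak? Polypropylene can shed additives, but dissolved material largely leaves through the hollow fibres, and sorting carries over very little of the remaining water. An additive would also have to match the lipid's mass and fragmentation.

Now suppose we find nothing. Could the filtration have hidden it? Pumping takes 200 divided by 4, or 50 minutes, which gives the extra grazers little time to deplete so many cells. Gentle passage through 20 µm pores shouldn't rupture 1 µm cells, and although handling might shift lipid proportions, it is unlikely to erase a membrane component, and we are only scoring presence. The extra biomass could foul the hollow fibres or slow the sort, but we would see that happening, and we could stop with a small fraction of the water processed and still have enough cells.

So yes, we should go ahead as written. The prefilter only has to keep large material out of the equipment, and we can be quite confident that it will leave us ample cells for a clean sort.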